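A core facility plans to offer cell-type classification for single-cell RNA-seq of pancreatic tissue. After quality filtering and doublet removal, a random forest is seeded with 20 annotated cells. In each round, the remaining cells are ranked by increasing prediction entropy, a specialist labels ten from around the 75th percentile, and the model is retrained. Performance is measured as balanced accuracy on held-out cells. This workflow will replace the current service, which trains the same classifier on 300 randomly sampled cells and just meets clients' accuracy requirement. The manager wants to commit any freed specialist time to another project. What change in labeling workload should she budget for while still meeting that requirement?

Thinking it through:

What would I normally expect? Active learning skips redundant cells, so it should need fewer than 300 labels. Pancreatic tissue seems well suited, because a few abundant types dominate random samples.

Could it need more instead? I have to look at which cells get chosen. The specialist labels near the 75th percentile, so the most uncertain quarter is largely passed over in each round. That can protect against doublets and debris. But those have mostly been filtered out already. The remaining high-entropy cells probably include many real members of rare types.

Will the seed cover those types? Probably not. If the 20 cells are drawn at random, a type with 2% abundance is absent about two times in three. Its cells may then split the forest's votes and rank well above the sampling window. Or they may be confidently mistaken for a relative and rank below it. Either way, the specialist mostly sees mildly ambiguous cells of common types. A random sample of 300 would contain about six cells of that rare type.

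Would retraining fix this? It could, since the ranking shifts, and early rounds should help moderately common types. But rare types together may make up much less than a quarter of the cells. They can stay above the window for many rounds. Balanced accuracy punishes that heavily. Missing one of ten types costs up to ten points, and the current service has no margin.

I therefore think a saving is doubtful, though I am only moderately confident without the cell-type frequencies. She should budget no reduction, keep capacity for at least 300 labels per dataset, and recognize that this rule may need more. Before committing any specialist time, she should replay the workflow on already annotated pancreatic data, comparing it with random sampling and with picking the highest-entropy cells.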